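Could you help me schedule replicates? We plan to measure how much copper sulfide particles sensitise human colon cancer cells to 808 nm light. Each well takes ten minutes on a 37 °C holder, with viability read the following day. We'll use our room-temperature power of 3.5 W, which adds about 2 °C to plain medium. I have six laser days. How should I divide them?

All six days depend on a setting whose safety belongs to a lower starting temperature. Raising the baseline brings cells nearer to heat damage before any energy arrives, and the modest warming of a whole well may hide a larger rise where the light lands.

Your holder removes roughly 15 °C of protection. If light alone then kills most cells, the particles will have little left to add, and you could underestimate sensitisation however many replicates you collect.

For mouse tumour lines, that shift can shrink the tolerable power by a factor of three to five, even when a dose calculation from 2 °C of warming says all is well. Local heating with little margin is probably responsible. The evidence is narrow and doesn't cover your cells, but schedule on the assumption that 3.5 W is too much.

Give the first three days to independent particle-free titrations at 0, 0.35, 0.7, 1, 1.4 and 1.8 W, in the final plate and volume at 37 °C. Keep unirradiated wells on the holder equally long, and check metabolism and cell number at 24 hours. Pick a power below the first decline that retains 90% viability. Use the remaining three days for independent repeats, each with untreated, laser-only, particle-only and combined wells.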